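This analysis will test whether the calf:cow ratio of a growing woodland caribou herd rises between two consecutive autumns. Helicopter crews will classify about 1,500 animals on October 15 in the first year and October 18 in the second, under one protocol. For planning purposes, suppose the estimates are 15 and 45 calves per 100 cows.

We will compare the ratios directly. Timing matters when surveys fall far enough apart in the season for the gap to rival the change: in Newfoundland caribou during population growth, later autumn surveys average about 10 more calves per 100 cows per month. Our dates differ by three days. At that rate, timing would contribute 10 × 3/30, or one calf per 100 cows, against a difference of 30. We will calculate the difference's 95% sampling interval and, provided it lies clearly above zero, report an increase without date adjustment.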